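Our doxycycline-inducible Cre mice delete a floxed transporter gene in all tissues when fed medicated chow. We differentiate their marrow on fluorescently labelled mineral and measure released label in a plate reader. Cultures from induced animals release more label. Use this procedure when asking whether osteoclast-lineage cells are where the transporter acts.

1. Set aside the existing readings when assigning a cell type. Precursors can retain the influence of a mutant host, which might generate all the extra signal.
2. Collect marrow from animals fed ordinary chow, so that deletion cannot have shaped its surroundings.
3. Give paired macrophage wells doxycycline or vehicle, including Cre-negative pairs to capture doxycycline's own effects.
4. Confirm transporter loss, then differentiate, because failed deletion mimics no effect.
5. Subtract the Cre-negative change in fluorescence from the Cre-positive change. A reproduced increase supports action within the lineage.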